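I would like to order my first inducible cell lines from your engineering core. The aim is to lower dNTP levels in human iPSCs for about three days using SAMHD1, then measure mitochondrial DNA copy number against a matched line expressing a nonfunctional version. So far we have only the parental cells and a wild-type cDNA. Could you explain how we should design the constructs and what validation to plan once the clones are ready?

I'd make doxycycline-inducible wild-type and catalytically dead SAMHD1 lines by targeted insertion at AAVS1, which gives better-matched expression and less silencing than lentivirus.

Use an all-in-one donor with CAG-driven Tet-On 3G, SAMHD1 under TRE3G, and puromycin selection. For the control, use H206A/D207A, which disrupts the catalytic metal site. Avoid interface or allosteric mutants such as D137A, which keep an intact active site and can lower dNTPs when overexpressed, even if they look dead as purified proteins. That varies between systems, so check that whichever control you use leaves dNTPs undepleted on induction. Keep the proteins full length and untagged, and sequence both plasmids completely.

Before ordering clones, induce selected pools and measure dNTPs, because iPSCs synthesize them rapidly and may outpace SAMHD1. Include T592A in this pilot, since cycling cells phosphorylate that site, although it may well deplete no more than wild type. If it depletes better, put it in both constructs.

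Bank three clones per construct with matched insert copy number, then check the following:

- Confirm both junctions, absence of extra integrations, karyotype (including 20q11.21 gain), identity, pluripotency and mycoplasma status.
- Titrate doxycycline from 0 to 1,000 ng/mL, matching protein levels by blot and checking for leaky or patchy expression by immunostaining.
- Measure all four dNTPs at 24, 48 and 72 hours. Watch for a rise in the mutant, which could interfere with endogenous SAMHD1.
- Follow growth, viability, EdU and gamma-H2AX, since arrest alone can change mtDNA per cell.

For the experiment, run each clone and the parental line with and without doxycycline in three independent inductions, at matched density with daily feeding. Use the lowest effective dose, because doxycycline inhibits mitochondrial translation. Measure two mitochondrial targets against a single-copy nuclear gene by ddPCR or qPCR, with 10 to 20 micromolar ddC as a depletion control. If dNTPs fall but mtDNA holds, extend to six days, as loss depends on dilution and turnover.

If AAVS1 expression is too weak, piggyBac offers more copies at the cost of poorer matching. Either way, freeze plenty of early vials, because Tet promoters can silence with passage.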